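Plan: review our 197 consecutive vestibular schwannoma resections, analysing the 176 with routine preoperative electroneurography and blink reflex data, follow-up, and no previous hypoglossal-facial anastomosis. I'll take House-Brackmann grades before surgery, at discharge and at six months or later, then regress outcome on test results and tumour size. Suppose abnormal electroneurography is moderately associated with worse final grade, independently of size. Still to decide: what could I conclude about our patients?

Following your patients from the operating list to the regression, the first loss is the 21 exclusions. They could differ in age, tumour size or facial weakness, particularly if urgent cases skipped testing. However, you retain 89% of a consecutive series, and the tests were routine. Differences in case mix alone would mainly affect your overall outcome rates. To erase a moderate association, those few patients would need a strongly opposite relationship between test result and outcome, which is unlikely. A short comparison of included and excluded patients will document this.

Next comes the measurement. Electroneurography compares the muscle response on the two sides, reflecting axonal loss while missing a pure conduction block near the tumour. An abnormal result could partly restate weakness that you can already see. That would matter if the abnormal results were concentrated in visibly weak faces, but most patients with these tumours have normal preoperative function. Since you have the baseline grades, you can add them to the model or check the association among grade I patients. Overlap would limit the test's added value without making the association false.

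Finally, the nerve passes through surgery and recovery before receiving its last grade. Some patients assessed at six months will improve further, especially those with severe early weakness. This probably adds noise, and it would be unlikely to create the association unless patients with abnormal tests were systematically assessed earlier. Your follow-up dates will show that.

You could reasonably conclude that, among your resected patients, abnormal preoperative electroneurography is a moderate prognostic marker of worse facial function at six months or later, carrying information beyond tumour size. Report the adjusted effect with its confidence interval, treating House-Brackmann grade as ordinal. The finding can inform counselling, although it does not by itself give precise individual predictions or show that changing treatment on the basis of the test would help.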